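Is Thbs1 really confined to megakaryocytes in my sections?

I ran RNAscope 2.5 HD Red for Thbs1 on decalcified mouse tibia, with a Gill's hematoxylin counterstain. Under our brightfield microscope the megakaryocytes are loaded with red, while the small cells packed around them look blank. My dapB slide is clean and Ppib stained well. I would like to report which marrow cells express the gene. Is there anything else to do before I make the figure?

Yes, put those same slides under a TRITC/Cy3 filter before calling the small cells negative. They have very little cytoplasm, and their crowded blue nuclei can hide red dots. Megakaryocytes remain easy to see, which can make expression look more exclusive than it is. The red precipitate is fluorescent, so you need no new staining, and an ordinary widefield microscope with a mercury lamp will do.

1. Take a brightfield picture for morphology, then a fluorescence picture without moving the stage. Expose for faint dots, adding a shorter exposure if megakaryocytes saturate.
2. Photograph dapB with exactly those settings. Be wary of diffuse glow or objects that also show in green, because erythrocytes and bone autofluoresce.
3. Superimpose each pair. Take cell boundaries from brightfield and dot counts from fluorescence, leaving dots on shared edges unassigned.
4. Use dapB to fix limits for intensity, size and dots per cell, such that under 1% of its cells score positive. A cell below the limit in fluorescence is "not detected," given that Ppib confirms preserved RNA.
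5. Score the same cells in brightfield too. Within each class, divide the number positive only by fluorescence by the total positive by fluorescence to get the missed fraction. Shift the limits slightly and see whether your conclusion holds.
6. Build the figure from paired panels with controls, and give percent positive separately from signal strength. The amplification is enzymatic, so brightness tracks abundance only roughly.

Your pattern may turn out to be correct. The case for masking rests on qualitative observation of a different transcript, and the overlay and threshold steps are precautions that have not been validated by it. Step 5 tells you how much it matters for Thbs1. If small cells do prove positive, you will need markers to name most of them.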